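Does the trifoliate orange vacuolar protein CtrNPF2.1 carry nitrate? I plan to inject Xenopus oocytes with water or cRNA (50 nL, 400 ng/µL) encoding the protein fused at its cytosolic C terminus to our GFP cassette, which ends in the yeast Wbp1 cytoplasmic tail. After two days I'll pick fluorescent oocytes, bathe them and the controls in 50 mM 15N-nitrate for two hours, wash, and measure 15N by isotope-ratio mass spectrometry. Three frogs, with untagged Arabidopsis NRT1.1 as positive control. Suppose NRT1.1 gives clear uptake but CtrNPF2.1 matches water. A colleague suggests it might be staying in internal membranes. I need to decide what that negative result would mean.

If this negative were false, what would my controls have missed? NRT1.1 shows that the oocytes and isotope assay work, but it is untagged. Fluorescence shows that the fusion is made, but not that it reaches the surface.

A vacuolar protein might stay inside anyway, although some do reach the oocyte surface. My construct gives a stronger reason, though. The Wbp1 tail ends in KKTN, a dilysine signal that COPI recognises for retrieval to the endoplasmic reticulum in animals as well as yeast. I have placed it exactly where it works, at the extreme cytosolic C terminus. I would expect most of the fusion to stay internal, glowing but inaccessible to bath nitrate.

Direction could matter too, since a transporter that loads vacuoles would export nitrate if placed at the surface.

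So the negative would say essentially nothing about nitrate transport. My colleague is probably right, with my own tag the likeliest cause. I would use untagged CtrNPF2.1 and a GFP fusion lacking the tail, confirm surface delivery by biotinylation, and test both uptake and efflux at about pH 5.5 and 7.5. If it still stayed inside, I would mutate its native sorting motifs or assay isolated vacuoles.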